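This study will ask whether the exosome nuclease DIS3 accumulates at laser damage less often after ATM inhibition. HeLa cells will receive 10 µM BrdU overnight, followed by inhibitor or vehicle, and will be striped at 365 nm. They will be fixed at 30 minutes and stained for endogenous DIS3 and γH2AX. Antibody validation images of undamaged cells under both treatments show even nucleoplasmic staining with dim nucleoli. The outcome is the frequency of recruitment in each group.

Direct scoring underestimates recruitment when a protein is concentrated in nucleoli, as EXOSC10 is. Bright nucleoli then overwhelm the stripes, and an hour in 40 nM actinomycin D is used to release the protein while largely sparing RNA polymerase II. Our validation images place DIS3 in the nucleoplasm already. We will therefore irradiate and stain in the ordinary way, without actinomycin D, which would add nucleolar stress for no expected benefit.

We will image 20–30 cells per preparation in each of three independent experiments, holding laser and camera settings constant. A scorer blinded to treatment will locate tracks in the γH2AX channel and then judge whether DIS3 is enriched along each one. Because ATM contributes to γH2AX formation, we will first confirm that tracks remain identifiable with the inhibitor.

Recruitment will be calculated as 100 × (DIS3-positive γH2AX tracks ÷ all γH2AX tracks). Inhibitor and vehicle will be compared within each experiment, with the experiment as the unit of replication. Tracks without DIS3 enrichment will be counted as negative.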